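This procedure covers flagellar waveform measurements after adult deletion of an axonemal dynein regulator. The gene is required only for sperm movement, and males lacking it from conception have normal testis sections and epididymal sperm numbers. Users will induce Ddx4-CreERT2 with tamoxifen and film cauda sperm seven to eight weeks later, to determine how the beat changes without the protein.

1. Check whether deficient cells survive to the stage required. Long waits fail when they do not: Hnrnpa2b1 deletion kills spermatocytes by apoptosis and almost empties late pachytene within six days of dosing, which is why that line is harvested on day 2. Here, normal histology and sperm numbers in the constitutive null show that deficient cells come through meiosis, so the standard schedule applies.

2. Dose experimental males and Cre-negative littermates together, to control for tamoxifen.

3. Allow the full interval. Recombined germ cells need weeks to form flagella and traverse the epididymis, and an early sample would contain sperm assembled with the protein.

4. Plan to stain an unselected aliquot from each male for the regulator. Induction can be incomplete, and selecting swimmers could exclude affected sperm.

5. Use the same medium, temperature and chamber depth throughout, since each influences the beat. Summarise frequency and amplitude per mouse.

6. Reserve the high-speed camera for week eight and collect the cauda sperm as planned.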